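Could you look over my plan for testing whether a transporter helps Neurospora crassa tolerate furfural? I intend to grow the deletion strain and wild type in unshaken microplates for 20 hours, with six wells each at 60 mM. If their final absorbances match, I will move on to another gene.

Matching wells cannot clear this transporter. A deletion can look normal there yet be clearly sensitive on agar, possibly because early absorbance says little about sustained hyphal extension. Run agar alongside liquid at 0, 15, 30 and 60 mM, as some defects show at only one dose. Follow colonies for several days and compare each strain's ratio of treated to untreated extension rate. Score lag separately, and count germinated conidia at four and six hours with and without 30 mM. Move on only if the mutant matches wild type throughout.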